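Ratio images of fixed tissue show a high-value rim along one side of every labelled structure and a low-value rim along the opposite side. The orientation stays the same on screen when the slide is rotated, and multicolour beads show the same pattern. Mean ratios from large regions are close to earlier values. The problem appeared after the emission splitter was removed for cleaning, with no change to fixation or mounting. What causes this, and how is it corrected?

The two channels are almost certainly misregistered because the splitter went back slightly out of alignment. A lateral offset creates opposite rims while barely changing regional means, and the beads and fixed orientation place the fault in the instrument.

- Reseat the splitter, then adjust its mirrors on multicolour beads until the channels overlap at the centre and corners.
- For existing data, measure the offset from beads imaged before you realign. Apply a subpixel translation to one channel, subtract background and recalculate the ratios.
- If the offset varies across the field, use an affine transform to correct rotation and scale too.

Aim for residual error of about 0.1 to 0.2 pixels, and check that the rims vanish. Take a bead image each session, since small offsets can return.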